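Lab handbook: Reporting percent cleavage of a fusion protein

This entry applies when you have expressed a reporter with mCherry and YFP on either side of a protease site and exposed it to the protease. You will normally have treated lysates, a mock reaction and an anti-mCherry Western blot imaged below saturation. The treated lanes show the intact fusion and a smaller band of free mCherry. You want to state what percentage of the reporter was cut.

The two bands are different proteins, and the smaller one is free mCherry, which can give far less blot signal per molecule than its parent fusion. With product signal P and uncleaved signal U, the ratio P/(P + U) can be five or more times too low. Sharp bands and linear exposure do not rule this out.

1. Treat the ratio as provisional. A faint product band is compatible with half the reporter having been cut.

2. Blot the same samples with anti-GFP, which recognizes YFP, and calculate that ratio separately. Each cut makes one of each fragment, so disagreement reveals bias. Agreement is less reassuring if the fragments are similar in size, because both could be lost alike.

3. Load treated and mock samples equally and calculate f = 1 − U(treated)/U(mock). This compares one species with itself, though it is imprecise at low cleavage and includes nonspecific degradation. A large precursor loss with little product gain suggests under-detection.

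4. Where possible, run equal amounts of fully cleaved and uncleaved reporter on the sample membrane. Calculate k = P(fully cleaved)/U(uncleaved), then f = P/(P + kU). This puts both bands on one scale. If k were 0.1, an apparent 10% would mean 53%. If k is near 1, keep the simple ratio.

5. Confirm with an assay that avoids transfer, since blots can share an error. Use FRET loss scaled between uncleaved and fully cleaved controls. For a membrane-enclosed reporter with an anchored precursor, measure mCherry release after permeabilization.

6. If you have only the mCherry blot, report the product's share of the signal and say that cleavage may be much higher.

The evidence for this bias is limited, and poor transfer is an untested explanation. Measure k with your own antibodies and equipment.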